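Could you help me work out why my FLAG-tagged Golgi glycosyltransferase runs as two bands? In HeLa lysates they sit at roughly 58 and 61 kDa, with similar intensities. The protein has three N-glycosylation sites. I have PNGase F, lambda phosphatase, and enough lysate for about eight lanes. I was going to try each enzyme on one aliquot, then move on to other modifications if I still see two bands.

Include an aliquot that receives both enzymes. A doublet caused by phosphate can withstand each digest and still collapse under the combination.

1. Prepare four tubes: mock, phosphatase, PNGase F, and both. Include protease inhibitors and leave out phosphatase inhibitors.
2. Denature all four, then counter the SDS with nonionic detergent.
3. Carry out the PNGase F incubation first, followed by the phosphatase incubation with manganese. Match buffers and times throughout.
4. Blot them side by side on a gel that resolves the smaller products.

Your answer lies mainly in the last two lanes. Two bands after PNGase F that become one with both enzymes point to phosphorylation. Make sure that band holds about the sum of the original signals, and that phosphatase inhibitors prevent the merger. If either enzyme suffices alone, its target probably explains the gap. A pair that outlasts complete double digestion favors cleavage, O-glycans, or alternative initiation, though resistant phosphate is still possible.

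How often single digests mislead is unknown, but checking your protein costs one lane.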